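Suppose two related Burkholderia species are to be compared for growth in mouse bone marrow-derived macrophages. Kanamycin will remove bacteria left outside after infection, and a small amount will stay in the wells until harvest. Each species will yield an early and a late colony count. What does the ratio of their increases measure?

Write each late count as baseline × G × D, where G is drug-free multiplication and D is the lingering drug's effect on recovery. Dividing by baselines and comparing species gives (G₁/G₂) × (D₁/D₂).

Identical dosing does not make D₁ equal D₂. Here, seven hours of 20 µg/ml kanamycin, which scarcely kills in medium, pushes both below one, the more sensitive species' further. A gap appears despite similar G values.

To isolate G, kill briefly, wash thoroughly and incubate without antibiotic, plating supernatants to monitor extracellular regrowth.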